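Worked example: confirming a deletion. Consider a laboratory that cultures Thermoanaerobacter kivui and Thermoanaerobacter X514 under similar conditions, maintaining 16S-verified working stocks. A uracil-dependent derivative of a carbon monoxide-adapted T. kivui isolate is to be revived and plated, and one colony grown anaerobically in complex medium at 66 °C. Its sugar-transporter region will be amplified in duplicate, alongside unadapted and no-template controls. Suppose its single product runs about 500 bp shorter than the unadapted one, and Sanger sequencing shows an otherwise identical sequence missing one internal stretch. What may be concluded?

Let's follow the cell. It wakes from the stock, grows into a colony, and then divides in hot, anaerobic broth. It needs uracil, which the complex medium should supply, and away from carbon monoxide it may change its gene expression considerably. Cooling or meeting air at harvest may kill it. But we are reading its chromosome, and those waits and transfers will not remove a particular 500 bp.

Could we be following the wrong organism? X514 grows under similar conditions, and a stock's 16S check can miss a minor contaminant. T. kivui can also take up DNA, which that check would not reveal. However, either explanation would need the X514 locus to match T. kivui throughout both sequenced flanks. We would expect scattered substitutions from another species, and we see none, so foreign sequence is an unlikely explanation.

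Could the polymerase have skipped a stretch? It would have to do so in both reactions, leaving no full-length product, while copying the unadapted template correctly. With a clean no-template control and a clear Sanger junction, that is also unlikely.

Finally, when did our cell lose the DNA? Its ancestors went through adaptation, selection of the uracil-dependent derivative, and our single-colony pick. A new deletion taking over during one broth culture is improbable, but any earlier bottleneck could have fixed a variant. That limits what we can say about its history, without weakening the genotype.

We can therefore conclude that the tested clone carries a deletion of about 500 bp in the sugar-transporter region relative to unadapted T. kivui, with the sequence defining its size and junction. The deletion is confirmed. Running the same PCR on the CO-adapted parent would show whether it was inherited from that isolate, while any role in growth on CO would need reconstruction or complementation.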